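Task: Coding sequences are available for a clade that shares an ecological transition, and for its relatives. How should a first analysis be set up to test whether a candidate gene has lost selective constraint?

Run RELAX in HyPhy on a codon alignment, comparing branches that evolved after the transition with close relatives that retain the ancestral ecology, and screen separately for inactivating mutations.

1. Confirm orthology and use the same isoform throughout. As a rough target, aim for ten or more branches in each group, since a few short branches give little power.

2. Record premature stops, frameshifts and missing exons before editing anything, and verify them in raw reads. Search genomes for absent sequences, because annotations often omit pseudogenes.

3. Align with MACSE, which tolerates frameshifts. Mask stops, broken codons and doubtful stretches, then inspect the translation, since misalignment mimics positive selection.

4. Use an accepted species tree and fix the labels and major subclades in advance. Mark the clade's tips and internal branches as test, after checking that each species really has the trait. Leave the stem unassigned because it spans both states, and do the same for distant outgroups.

5. Fit the default three omega classes, preferably with synonymous rate variation. Repeat two or three times to check that the likelihood and K agree.

6. Also test each subclade with enough branches against the same reference, leaving the others unassigned, even if every sequence is intact. RELAX fits one K to all test branches, so one subclade can drive significant intensification while another is relaxed. If the directions conflict, report them separately.

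7. Interpret K below 1 with p below 0.05 as relaxation, correcting for multiple testing across genes and subclades. Check that the purifying classes move towards 1, since weaker positive selection also lowers K. Report K, p and both omega distributions.

8. Rerun with the stem included and with any unusually long branch removed. Run a few dozen unrelated genes with the same labels too, because small population size can relax selection across the genome.

For short genes or unstable fits, a two-ratio codeml branch model is simpler and allows a direct test against omega equal to 1. If omega rises and adaptation is plausible, add BUSTED. If species carry different disabling mutations, test those lineages separately, as loss may postdate the transition. A nonsignificant result does not exclude recent loss.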